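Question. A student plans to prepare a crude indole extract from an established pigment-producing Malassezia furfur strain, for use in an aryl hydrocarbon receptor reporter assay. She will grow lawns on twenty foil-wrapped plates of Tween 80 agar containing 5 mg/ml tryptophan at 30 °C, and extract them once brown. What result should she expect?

Model answer. Light damage to indoles is the obvious concern, but the plates are wrapped in foil.

More interesting is that she wants a biosynthetic product from a very plain medium. Cells may have ample starting material and still produce little if a supporting nutrient is scarce. Tween 80 agar can indeed make capable strains look weak, possibly through lack of sulfur. That problem arises when isolates are compared at tryptophan concentrations up to 0.5 mg/ml and pale ones are dismissed.

She is using ten times that concentration, with a known producer, simply to obtain material. Preparing active metabolites at 5 mg/ml is an established use of this agar.

She should therefore expect brown plates and an extract that activates the reporter. She can grow and extract the lawns as planned, then assay a dilution series against the usual solvent control.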